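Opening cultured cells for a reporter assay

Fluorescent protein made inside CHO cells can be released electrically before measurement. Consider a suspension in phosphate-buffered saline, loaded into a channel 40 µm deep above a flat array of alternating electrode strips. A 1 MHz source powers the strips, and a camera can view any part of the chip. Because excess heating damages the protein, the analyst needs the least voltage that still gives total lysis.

Measure the threshold in a continuously moving stream, at every speed you intend to use. Stopping to inspect cells lets negative dielectrophoresis steer them to weak-field refuges at the strip centres, so an adequate voltage can appear useless.

Calculate speed as flow rate divided by channel cross-section. Beginning at high voltage, film both ends after several transit times. Look for an empty outlet despite continuing arrivals, with no buildup inside. Work downward in 1 V steps, using short, temperature-monitored runs. Keep the last setting without survivors, and check it against an effluent count.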